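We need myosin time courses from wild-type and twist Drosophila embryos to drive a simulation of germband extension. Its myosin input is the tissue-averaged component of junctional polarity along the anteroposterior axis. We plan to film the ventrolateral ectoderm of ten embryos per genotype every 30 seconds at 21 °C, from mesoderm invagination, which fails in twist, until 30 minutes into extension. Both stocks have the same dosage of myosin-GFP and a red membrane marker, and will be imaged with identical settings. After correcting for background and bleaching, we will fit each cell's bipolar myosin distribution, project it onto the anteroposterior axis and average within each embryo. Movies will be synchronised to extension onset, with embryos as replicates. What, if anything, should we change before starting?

The simulation takes the tissue-averaged anteroposterior component of polarity, so I first ask whether the measurement delivers that. Without mesoderm invagination pulling on the ectoderm, twist cells could be less strongly polarised, less well aligned, or both, though results differ between labs on whether such a pull aligns myosin-rich junctions. Projection merges those effects, which would matter for explaining the phenotype. Here, though, misaligned polarity should contribute less to the input, so signed projection followed by averaging is appropriate.

The fluorescent labels could do more than report. Tagged myosin may alter contractility, and the membrane marker may bleed into the green channel, but matched dosage and settings make either an unlikely source of a genotype difference. Illumination bleaches and can damage cells, though a frame every 30 seconds is modest and bleaching is already corrected. Temperature sets developmental speed, but both genotypes share 21 °C.

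The twist mutation also changes which cells lie under the objective. Ventral cells that would have been internalised stay on the surface, and the ectoderm moves less towards the midline. Including those cells would dilute the average, but the plan specifies ectoderm, so this is a matter of drawing the region carefully. The missing furrow usefully identifies homozygotes, and the cephalic furrow still gives a cue to start filming.

Synchronising to extension onset removes any absolute delay between genotypes. That would be a problem if the aim were to predict when extension starts, but it is a reasonable clock for driving extension itself, and the earlier frames preserve the myosin build-up. Ten embryos per genotype should resolve a substantial difference, and treating embryos as replicates avoids false precision from neighbouring cells.

I would go ahead with the design unchanged. My one precaution would be to fix the ectodermal boundaries by the same anatomical rule in both genotypes before analysis, excluding the uninvaginated ventral cells. I am fairly confident that this will provide the input the simulation needs, although a subtle genotype difference could remain unresolved.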